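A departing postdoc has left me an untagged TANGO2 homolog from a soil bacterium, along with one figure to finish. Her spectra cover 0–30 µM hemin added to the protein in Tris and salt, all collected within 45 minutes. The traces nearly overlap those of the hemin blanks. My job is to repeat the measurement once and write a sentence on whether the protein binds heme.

Writing "does not bind" now could put a false negative in the paper. Every point in her series shares the same short exposure to ferric heme. A protein of this family may need upwards of four hours to show its Soret band, whereas dithiothreitol (DTT) can speed and strengthen the response.

My repeat will therefore be a pair of six-hour reactions, each with 10 µM protein and 10 µM fresh hemin, and one also containing 5 mM fresh DTT. I will keep them covered at 20 °C and record 300–600 nm at the start, after half an hour and on each hour. DTT can change heme by itself, so both reactions get their own hemin-only and protein-only tubes, aged alongside them, buffer-corrected and subtracted.

If a band rises near 412 nm, I will redo her titration under the better condition at the plateau time and confirm binding independently. Timing is poorly established across the family, so I cannot assume it. For now, my sentence is that no peak appeared within 45 minutes without reductant, and slow or reductant-dependent binding is untested.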